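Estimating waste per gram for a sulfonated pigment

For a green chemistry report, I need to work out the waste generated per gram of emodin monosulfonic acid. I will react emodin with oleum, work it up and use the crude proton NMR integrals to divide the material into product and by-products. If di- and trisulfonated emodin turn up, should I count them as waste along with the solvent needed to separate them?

Best answer: That would count future product as waste and inflate your figure. When the worked-up crude from emodin and oleum is stirred in acetonitrile/hexane at room temperature, those two by-products give up their surplus sulfonic acid groups in about three hours. You are left with one monosulfonic acid, which can be isolated in approximately three-quarters yield.

Do that stir, rerun the proton NMR, and then purify on silica. Include the acetonitrile and hexane in your waste total, and divide by the mass of product you actually isolate.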